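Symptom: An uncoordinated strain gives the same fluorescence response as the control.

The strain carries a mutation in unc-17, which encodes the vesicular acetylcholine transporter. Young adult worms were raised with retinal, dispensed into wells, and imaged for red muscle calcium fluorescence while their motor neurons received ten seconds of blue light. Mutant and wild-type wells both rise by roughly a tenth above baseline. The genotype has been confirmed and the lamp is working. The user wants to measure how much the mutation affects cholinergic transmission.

Likely cause: The height of the response is a poor measure of release. Worms with vesicle-loading defects can reach an ordinary peak with barely any evoked current, probably because their muscle has become more excitable. Do not count on an oversized peak either, even if the animals contract strongly. What usually distinguishes them is that they cannot keep the response going, and ten seconds is too short to show that in a pool.

Remedy: Lengthen the stimulus and compare the decline.

1. Prepare at least three independent replicates of each strain, with around 1,000 animals in each well.
2. Collect baseline frames, then leave the blue light on for about 120 seconds. Do this even with a slow-closing channelrhodopsin, because yellow imaging light closes it. Do not borrow timings from single worms, which peak and decline several times faster.
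3. Subtract the step in fluorescence produced by the blue light itself. Verify that wells of animals reared without retinal are flat.
4. Confirm that wild type peaks within about 20 seconds and falls over the remaining 100.
5. Divide each baseline-subtracted trace by its own peak to obtain N(t) = ΔF(t)/ΔF(peak).
6. Subtract wild-type N(t) from mutant N(t). Early fatigue pulls this curve below zero from roughly 20–25 seconds onward.
7. Average N(t) over a late interval, starting with 90–120 seconds. Use pilot controls to find the interval with the best separation relative to scatter, and keep it thereafter. Report how far the mutant falls below wild type.

Checks: Retain peak height and time to peak, because normalisation can make weak or slow responses seem sustained and hides defects that affect only amplitude. The late average has not been validated, so confirm the separation with new batches of controls. Early decline alone cannot distinguish poor loading from poor recycling. If the curves still overlap, measure evoked currents before declaring transmission normal.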